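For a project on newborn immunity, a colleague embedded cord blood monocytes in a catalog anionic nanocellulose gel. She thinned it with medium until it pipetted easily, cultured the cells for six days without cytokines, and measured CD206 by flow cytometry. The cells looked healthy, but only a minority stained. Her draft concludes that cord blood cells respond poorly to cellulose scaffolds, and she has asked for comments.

The conclusion is premature, because the material could explain the result. Catalog anionic cellulose typically carries carboxylate, with which a positive minority is the ordinary outcome. Changing to phosphate can roughly double the fraction, to around four-fifths, without any difference in stiffness or degree of substitution. Changing to sulfate would probably lower it. Thinning the gel also altered its mechanics by an unmeasured amount.

She should repeat the culture in autoclaved 0.5% phosphorylated wood nanofibrils containing about 0.84 mmol/g phosphate. A positive-displacement pipette will handle the gel without thinning. She should add 10× PBS at one part to 19, followed by concentrated cells at one part to 20, and overlay the medium only after dispensing.

Her original gel belongs in the repeat, with solids adjusted to the same storage modulus at 37°C. Each donation also needs unstimulated and M-CSF/IL-4 wells, with viability, positive fraction and intensity measured on day six.

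The expected advantage rests on limited donors and one phosphorylated material, and may not extend to cord blood. Running adult monocytes alongside would let her check.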